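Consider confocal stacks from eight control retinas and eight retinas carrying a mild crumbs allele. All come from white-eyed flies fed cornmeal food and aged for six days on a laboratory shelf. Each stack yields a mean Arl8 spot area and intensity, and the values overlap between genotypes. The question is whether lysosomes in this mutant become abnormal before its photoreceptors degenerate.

Light drives rhodopsin turnover, which probably supplies the lysosomal load that exposes this defect. With little load, the genotypes should look alike, so overlap under shelf lighting settles nothing. Under constant bright light, controls form clusters too. It follows that separation needs bright days with dark nights. Repeat with five 12-hour days at 2,100–2,500 lux, a cycle this mutant tolerates for ten days. Because the minimum brightness is unknown, verify Arl8 rows in controls, then confirm intact mutant rhabdomeres. Damage thresholds depend on genotype, so other mutants need their own brightness and duration pilots.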